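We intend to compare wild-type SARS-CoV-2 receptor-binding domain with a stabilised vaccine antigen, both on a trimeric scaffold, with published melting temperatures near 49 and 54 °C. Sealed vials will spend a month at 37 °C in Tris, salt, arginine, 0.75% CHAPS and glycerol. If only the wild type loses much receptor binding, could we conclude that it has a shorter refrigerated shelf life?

Both samples contain one additive in great excess, and nothing in the design varies it. Such an ingredient can alter the very process being measured, because sheer numbers make up for weak binding. Mass spectrometrists meet this with ammonium acetate, a buffer that gives clean spectra yet slows iron-sulfur cluster assembly, possibly by competing for iron.

Your candidate is CHAPS, which probably binds surfaces exposed by unfolding. The wild type's 49 °C is a detergent-free value. In your formulation it melts near 37 °C, and stabilised versions near 43 °C. You would be comparing a half-unfolded protein with a mostly folded one, which could greatly exaggerate their difference in a refrigerator, where both are folded. The shelf-life conclusion would not follow.

CHAPS isn't proven to cause the whole 12 °C drop, and other labs' detergent results are mixed, so check both constructs. Follow tryptophan fluorescence from 20 to 95 °C with and without it. Then hold both below the wild type's onset of unfolding, at about 25 °C, and compare binding with −70 °C references on days 0, 1, 3 and 7, and weekly afterwards.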